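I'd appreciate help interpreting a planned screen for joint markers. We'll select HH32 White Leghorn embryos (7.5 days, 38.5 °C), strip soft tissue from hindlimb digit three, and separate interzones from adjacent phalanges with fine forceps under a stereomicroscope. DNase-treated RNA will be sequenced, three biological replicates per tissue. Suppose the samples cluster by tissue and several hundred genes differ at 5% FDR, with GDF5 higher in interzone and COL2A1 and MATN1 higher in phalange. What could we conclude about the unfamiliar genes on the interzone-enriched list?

Higher GDF5 in interzone and higher COL2A1 and MATN1 in phalange, together with clustering by tissue, would show that the dissection enriched the intended populations. The question is whether imperfect boundaries could still put misleading genes on the interzone list.

Carry-over of hypertrophic chondrocytes is one possibility. At HH32, however, the toe phalanges are immature cartilage, and hypertrophy begins later in the middle of each element, away from the joint. Moreover, contaminating cells would have to be more abundant in the interzone samples than in the phalanges themselves to create false enrichment. Realistic cartilage carry-over would instead shrink differences and hide weaker markers.

Residual tendon or other connective tissue could contribute genes if it clung preferentially to the joints. That might explain individual entries, but after soft tissue removal it is unlikely to explain the bulk of the list, and some adjoining tissue belongs to the developing joint anyway.

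The unfamiliar genes can therefore be regarded as credible candidate interzone markers, with higher relative expression than in adjacent phalange in digit three at HH32. The comparison does not establish that they are exclusive to joints or required for joint formation. Those with strong enrichment and substantial expression should go forward to in situ hybridisation alongside GDF5, which will show where within the joint they are expressed.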